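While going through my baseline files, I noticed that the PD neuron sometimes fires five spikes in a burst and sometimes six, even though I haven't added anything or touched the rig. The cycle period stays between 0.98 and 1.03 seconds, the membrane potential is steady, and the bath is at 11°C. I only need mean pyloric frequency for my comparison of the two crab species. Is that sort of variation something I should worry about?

No, that's normal. PD commonly varies by a spike from burst to burst, because the last spike falls near threshold as the slow wave ends and sometimes just misses. A period of 0.98 to 1.03 seconds with a steady membrane potential is a healthy, regular rhythm, and spike count doesn't enter into your frequency measurement.

Measure each period from the first PD spike of one burst to the first of the next, so the extra spike has no effect, and take frequency as one over the mean period. Use the same window in every preparation, such as five minutes after at least 30 minutes of settling, and treat each animal as one data point. Keep both species at 11°C, measured near the ganglion, since even one degree can shift frequency by more than the variation you're seeing. Your baseline files are fine to use as they are.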